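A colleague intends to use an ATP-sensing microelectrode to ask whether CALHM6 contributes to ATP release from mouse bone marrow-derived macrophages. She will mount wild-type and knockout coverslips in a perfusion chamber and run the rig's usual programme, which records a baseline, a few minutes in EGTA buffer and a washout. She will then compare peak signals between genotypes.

Matching peaks would not exclude a role. Short calcium withdrawal evokes CALHM1-dependent release but reveals none for mouse CALHM6, and her electrode protocol keeps that same trigger.

She should incubate resting cells for three hours, without perfusion, in calcium-containing medium holding 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 to protect the ATP. She should then compare the genotypes' increases over inhibitor-only wells, checking LDH for lysis. This works with luciferase, while her electrode would need validating against nanomolar standards in that medium. I recommend running the luciferase version first.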